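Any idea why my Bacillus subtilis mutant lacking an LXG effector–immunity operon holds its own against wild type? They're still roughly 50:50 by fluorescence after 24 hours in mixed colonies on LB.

My best bet is the medium. LXG competition in B. subtilis shows up most clearly in biofilms, and LB supports little matrix production. Repeat on MSgg agar, or LB with 1% glycerol and 0.1 mM manganese. Mix equally at OD600 0.5, spot 2 µl, and sample at 24, 48 and 72 hours at 30°C.

If that doesn't do it, consider these in order:

- Your background may be domesticated. Strain 168 makes poor biofilms and has weakened DegU signalling, which regulates type VII secretion. Use NCIB 3610 or its competent comI derivative.
- The strains may barely touch once they form sectors. Try a denser inoculum and ten wild-type cells per mutant.
- Fluorescence may hide killing, since dead cells can stay bright. Disperse whole colonies by mild sonication and count CFU using distinct antibiotic markers, including at time zero.
- The mutant may still be immune. Confirm the deletion and search for immunity paralogues elsewhere, deleting any close match.

The quickest test is LB versus MSgg at both ratios, read by CFU. Include a yukC secretion mutant as an attacker, since better prey recovery against it than against wild type reveals secretion-dependent inhibition. If everything stays neutral, express the toxin domain inducibly, with and without its immunity gene, to check that it is active.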